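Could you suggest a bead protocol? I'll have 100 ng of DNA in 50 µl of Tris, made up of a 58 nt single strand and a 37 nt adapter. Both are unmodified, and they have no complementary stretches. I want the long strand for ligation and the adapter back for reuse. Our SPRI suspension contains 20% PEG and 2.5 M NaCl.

The usual fear is that the strands will anneal and travel together, but yours have nothing to pair with. What matters more is that you want two unlike things from one collection step. Such steps keep whatever holds on best, and the rest is easily thrown out. In long migration assays, cells that cross a membrane and then let go are missed unless someone saves the well underneath.

Here the weak binder is the adapter, and discarding the supernatant would lose most of it. At 7.5% PEG, a 58-mer is half recovered near 39% isopropanol, whereas a 37-mer needs about 48%. You can work within that gap.

Add 87 µl of beads and 95 µl of isopropanol to reach 41%. The beads will yield about 80% of the long strand, with a tenth of the adapter. Transfer the supernatant and add another 147 µl of beads and 246 µl of isopropanol, reaching 54.5%, to collect the adapter. Run both eluates on a gel before reusing it, because long strands missed in the first round will turn up in the second.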